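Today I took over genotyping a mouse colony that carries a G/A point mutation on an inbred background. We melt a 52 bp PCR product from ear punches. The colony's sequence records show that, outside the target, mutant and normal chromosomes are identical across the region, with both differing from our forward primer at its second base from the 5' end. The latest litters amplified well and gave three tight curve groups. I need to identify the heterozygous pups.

I will match each pup's curve to the three known genotype controls and select those with the heterozygote's early shoulder. A 5' mismatch would concern me if only one chromosome carried it, because that allele could lag and leave a heterozygote looking homozygous for the other. Here both chromosomes have the same mismatch, so any delay affects them equally and their ratio should hold. I can keep these primers, check the blanks and replicates as always, and enter the calls without extra sequencing.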